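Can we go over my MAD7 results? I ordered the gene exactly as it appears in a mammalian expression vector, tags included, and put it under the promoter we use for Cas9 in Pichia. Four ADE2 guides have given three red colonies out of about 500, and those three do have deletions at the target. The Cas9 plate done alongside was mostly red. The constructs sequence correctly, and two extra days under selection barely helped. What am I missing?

Most likely, the NLS that came with the mammalian construct. These usually carry SV40 or nucleoplasmin signals, which tend to work poorly with human-codon MAD7 in K. phaffii, even though SV40 suits Cas9. The three deletions show that the system can cut, while four weak guides and little gain from extra time suggest a shared bottleneck.

1. Check the map and replace those signals with the NLS from K. phaffii Set7, in frame at the C terminus. Remove any fluorescent protein, 2A fusion or mammalian leader sequence too.
2. The coding sequence may also limit you, as human-codon versions differ severalfold even with Set7. Copy one validated with Set7 exactly, with no vendor reoptimization. A K. phaffii optimized gene can do worse.
3. The crRNA may be poorly made. Confirm that the MAD7 repeat precedes a roughly 21 nt spacer, that the targets have TTTV PAMs, and that any hammerhead ribozyme pairs with the repeat. A repeat-spacer-repeat cassette lets MAD7 do its own processing.

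If you have an epitope tag, run a Western while you clone. Faint or truncated protein favors the coding sequence, and plenty of full-length protein favors the other two causes.

Since synthesis is the slow step, I'd order the gene now and swap the NLS on your current one meanwhile. The best pairing may vary by vector, so compare both coding sequences with the old NLS and Set7, using a guide that gave a red colony and scoring at 30 °C on low adenine. If all four stay poor, get a MAD7 plasmid validated in K. phaffii, guide cassette included.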